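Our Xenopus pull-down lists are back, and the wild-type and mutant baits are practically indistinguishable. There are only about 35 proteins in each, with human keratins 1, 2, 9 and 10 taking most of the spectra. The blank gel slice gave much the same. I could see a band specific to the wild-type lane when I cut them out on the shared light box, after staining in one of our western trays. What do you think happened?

Your samples almost certainly picked up keratin during gel handling, and it drowned out the real proteins. Keratins 1, 2, 9 and 10 are the signature of human skin and dust, and finding them in the blank puts the contamination at the gel stage or later. The shared light box and western tray are the prime suspects, followed by sample buffer or gel reagents, then the facility's digestion. The pull-down itself may well have worked, given your wild-type-specific band.

First, ask the facility whether their own digest blank and other samples in that batch were clean. If so, the source is at your end, and casein or BSA in your lists would implicate the tray. Check that they searched the right Xenopus species plus a contaminant database, and look for frog proteins of about the band's size found only in wild type. Even two peptides could be a lead. Any leftover digest can be rerun on a longer gradient, but I'd plan on repeating the experiment.

For the repeat, use a precast gel, fresh buffers and reducing agent, and colloidal Coomassie in a new, lidded plastic dish. Wear a lab coat and fresh gloves, tie back hair and avoid wool. Keep the gel in a new Petri dish while cutting, so it never touches the light box, and work in a clean flow hood if you can. Cut tightly with a new blade per band, taking the matching mutant position and another blank. If the band was faint or needed silver to show up, pool three to five pull-downs into one lane, because some keratin is unavoidable and it dominates when there is little else.

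If you can't get a Coomassie-visible band, skip the gel and send three replicates per bait for on-bead digestion after detergent-free final washes. That reduces handling and lets you rank proteins by enrichment over mutant. Silver stain a tenth of each beforehand to confirm that your band is still there.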